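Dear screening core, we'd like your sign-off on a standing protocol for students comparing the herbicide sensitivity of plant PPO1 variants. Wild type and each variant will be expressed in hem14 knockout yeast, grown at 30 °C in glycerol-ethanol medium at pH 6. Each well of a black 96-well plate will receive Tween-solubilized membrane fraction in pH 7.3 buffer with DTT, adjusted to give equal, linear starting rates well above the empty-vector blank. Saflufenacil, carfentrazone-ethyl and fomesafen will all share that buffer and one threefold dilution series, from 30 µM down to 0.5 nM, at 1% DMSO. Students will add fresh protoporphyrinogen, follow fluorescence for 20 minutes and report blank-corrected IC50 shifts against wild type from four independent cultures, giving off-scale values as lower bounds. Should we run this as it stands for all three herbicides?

These herbicides differ in ionization, since saflufenacil and fomesafen are weak acids and carfentrazone-ethyl is a neutral ester. In a yeast growth assay, medium pH, uptake and efflux could distort their potencies. Here, though, the pH 6 medium only grows the cells, and the inhibitors meet solubilized enzyme at pH 7.3, so I can let that go.

Does carfentrazone-ethyl need the conversion to its acid that occurs in plants? The ester inhibits PPO directly, so it does not. Chemical hydrolysis should be slight over 20 minutes at this pH, and preparing membranes removes much of the soluble esterase activity. I see no reason for a separate buffer.

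I next wonder about the host. The knockout removes native PPO, and growth on glycerol and ethanol requires the plant enzyme to support heme synthesis. A dead variant would therefore fail visibly at the culture stage, and would have no IC50 to measure anyway. Protoporphyrinogen oxidizes spontaneously, but fresh substrate, DTT, blank correction and linear rates well above background cover that. These are essentially the conditions the fluorescence assay was designed for.

Equal activity need not mean equal protein, so a sluggish variant could bind more inhibitor at the lowest doses. However, a sensitive fluorescence assay generally needs little enzyme, and nothing here indicates substantial depletion. Variants may also differ in substrate affinity, but students are reporting IC50 shifts under common conditions, without claiming binding constants.

Finally, can one series serve all three? Eleven concentrations spanning 60,000-fold should cover typical nanomolar wild-type sensitivities and substantial resistance, with more resistant variants properly reported as bounds. DMSO is constant, each herbicide has its own wild-type comparison, and four cultures capture preparation variability.

I would sign off on the protocol as it stands for all three herbicides, with good confidence.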